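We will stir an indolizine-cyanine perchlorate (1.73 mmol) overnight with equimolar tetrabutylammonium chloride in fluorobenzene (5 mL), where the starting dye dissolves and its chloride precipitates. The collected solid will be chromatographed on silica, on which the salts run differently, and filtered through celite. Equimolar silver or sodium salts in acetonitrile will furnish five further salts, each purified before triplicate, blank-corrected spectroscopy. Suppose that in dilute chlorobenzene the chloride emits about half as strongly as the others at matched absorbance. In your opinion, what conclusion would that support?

This exchange is driven by solubility. The dye chloride precipitates from fluorobenzene, pulling the equilibrium forward and leaving unreacted dye perchlorate in solution. Chromatography then separates salts that run differently. Could enough perchlorate survive to blur the comparison? It would have to pass both separations, so only traces are plausible, and the later salts are purified again. Any residue would also make the chloride behave more like the other salts, narrowing the gap, so it would not explain a twofold loss of emission.

Matched absorbance means that the samples absorb about the same amount of excitation light, and dilution keeps reabsorption small. The result would therefore support a real counter-anion effect, with the chloride having roughly half the fluorescence quantum yield of the others in chlorobenzene. This is chemically reasonable, because a solvent of low polarity favours ion pairing, and the small, charge-dense chloride ion should associate tightly with the cyanine. Tight pairing that promotes non-radiative decay is the likely explanation, although intensity alone does not identify the decay pathway.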